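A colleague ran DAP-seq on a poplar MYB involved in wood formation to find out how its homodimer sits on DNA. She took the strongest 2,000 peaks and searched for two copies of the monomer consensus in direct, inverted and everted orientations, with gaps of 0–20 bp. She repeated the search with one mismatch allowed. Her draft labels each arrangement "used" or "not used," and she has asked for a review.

In a tightly packed homodimer, one half-site can lose its resemblance to the monomer motif. Both searches require that resemblance, so both could overlook the protein's leading dimeric site. Her counts for separated halves are sound if the background preserves monomer abundance, but "not used" is unjustified for overlaps and gaps of about 0–1 bp.

Before applying that label, she should learn whole-site motifs de novo. The established route is high-throughput SELEX on full-length protein with long random inserts. Each enriched seed and its single-mismatch neighbors yield a matrix, and one arrangement may need several.

She should then compare hits in real and shuffled peaks at p = 0.00001. For any matrix with an unusual half, she should change that half's informative bases and scan again. A steep loss shows that the half contributes, whereas little change suggests that the ordinary half carries the enrichment. Surviving candidates need a gel shift beside a single-site probe.

Drastic changes have little thorough documentation, and her protein may have none. If its learned halves look conventional, her table can stand.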